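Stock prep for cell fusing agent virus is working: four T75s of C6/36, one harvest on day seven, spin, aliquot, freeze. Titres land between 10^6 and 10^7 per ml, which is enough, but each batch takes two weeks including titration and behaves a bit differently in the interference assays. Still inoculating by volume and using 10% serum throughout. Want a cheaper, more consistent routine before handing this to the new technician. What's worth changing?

I'd switch to one large batch, inoculated at a fixed MOI from a single seed stock. The titres are already fine, so the savings come from preparing and titrating less often.

1. Bank the seed. I'll freeze about 20 master vials from the earliest good passage and expand one into working seed. Every batch starts from that, never from the previous harvest, to limit drift and defective particles.
2. Standardise the cells. I'll use mycoplasma-negative C6/36 within a set passage window, at 70 to 80% confluence and 28°C, counting a spare flask for the MOI.
3. Infect at an MOI of 0.01. Inoculating by volume lets the dose vary tenfold with my current titres. One hour in about 5 ml per T175, with occasional rocking, should do.
4. Drop to 2% serum after adsorption. That cuts cost and carryover into the assays. I'll reserve one serum lot too.
5. Scale to six months or a year of use. Four T175s at 25 ml each give about 100 ml. I'll pool, clarify at 2,000 g for 10 minutes at 4°C, and freeze single-use aliquots at minus 80°C.
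6. Titrate after freezing. Three thawed vials, run beside a reference stock, will give the titre the assays actually receive.

Before scaling up, I'll run one T25 pilot comparing 2% and 10% serum, sampled on days five and seven and titrated after a freeze and thaw. If 2% loses too much, I'll use 5%. Day seven stays unless day five matches it.

The interference assays also need dosing by MOI, with matched mock supernatant made alongside each batch. If batches still differ at equal MOI, I'll compare genome copies per infectious unit, since excess noninfectious particles could be responsible.

C6/36 are fine for stocks, but they lack antiviral RNAi, so acute infection may damage them enough to mimic interference. If the assays use them too, I'll check wells given only this virus against mock by microscopy and MTT through to harvest day. If viability drops markedly, I'll move the assays to RNAi-competent cells, such as Aag2 cleared of their resident cell fusing agent virus.

The technician gets a one-page protocol and a batch sheet, with two release criteria: at least 10^6 per ml, and an interference result comparable to the outgoing batch tested side by side.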